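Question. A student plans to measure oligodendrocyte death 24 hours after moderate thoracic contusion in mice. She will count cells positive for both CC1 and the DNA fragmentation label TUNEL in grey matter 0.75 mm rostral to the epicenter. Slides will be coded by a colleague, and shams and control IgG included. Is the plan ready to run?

Model answer. Observer bias is the obvious concern, but coding the slides deals with it. The weakness is that a single sign establishes identity after a drastic treatment. Treatments can give that sign to other objects, which then swell the count. Pinkness normally indicates an infected root nodule, yet chickpeas given cytokinin can grow pink structures containing no symbiotic bacteria. Here CC1 corresponds to the colour and contusion to the hormone, so dying neurons could be recorded as dying oligodendrocytes.

The plan is not ready. At this time and position, grey matter neurons can become CC1-positive, even though CC1 works in shams and injured white matter. Neither of her controls excludes this. She should require nuclear SOX10 alongside CC1, and use NeuN co-staining to estimate the neuronal share, remembering that injury can weaken NeuN. Dying cells without lineage confirmation should be reported as unidentified and possibly neuronal.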